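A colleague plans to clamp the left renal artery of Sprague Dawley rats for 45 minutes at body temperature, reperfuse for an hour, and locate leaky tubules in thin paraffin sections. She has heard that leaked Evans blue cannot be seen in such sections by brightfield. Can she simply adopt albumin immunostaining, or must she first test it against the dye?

She can adopt it now. Even when the kidney turns dark blue, counting blue tubules in thin fixed sections reports almost no leak. Immunostaining is workable in her model, which makes it the default, although it has not been shown to be better on matched sections. It needs only its routine controls: quench endogenous peroxidase, and include injured sections without primary antibody and with chromogen alone. She should then count tubules with albumin-positive lumens or diffusely stained cytoplasm, ignoring vessels and small absorption droplets, and keep the dye for gross leak and blood entry.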